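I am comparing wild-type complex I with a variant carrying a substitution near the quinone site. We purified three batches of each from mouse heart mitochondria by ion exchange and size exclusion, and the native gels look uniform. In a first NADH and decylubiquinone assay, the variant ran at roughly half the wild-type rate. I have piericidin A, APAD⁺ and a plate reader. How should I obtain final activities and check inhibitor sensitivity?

Keep NADH as your donor. It becomes misleading when the source organism, such as Yarrowia, has the alternative dehydrogenase NDH2, which can co-purify and contribute a piericidin-insensitive rate. Those preparations call for deamino-NADH. Your enzyme comes from mouse heart, and mammals lack NDH2, so the standard assay is appropriate.

1. Measure the protein concentration of each batch, and check its subunit pattern by SDS-PAGE.
2. Make a buffer of 20 mM Tris-HCl at pH 7.5, 250 mM sucrose, 0.15% asolectin and 0.15% CHAPS, and hold it at 32 °C.
3. Dispense enzyme at 0.5 µg/mL with 200 µM decylubiquinone. Prepare matching wells with 1 µM piericidin A, and include blanks without enzyme. Keep the solvent concentration equal throughout.
4. Add 200 µM NADH and record A340 minus A380. Fit the linear portion after any initial lag.
5. Calculate µmol/min/mg as |ΔA/min| / (4.81 mM⁻¹ cm⁻¹ × path length in cm × enzyme in mg/mL), using the actual liquid depth in your wells.
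6. Take inhibited wild type as the baseline, and confirm that the uninhibited variant clearly exceeds it. If the variant also stays well above it with piericidin present, titrate the inhibitor to test for resistance.
7. Estimate complex I content from the flavin-site reaction, using 100 µM NADH and 500 µM APAD⁺ with piericidin. Follow A400 minus A450, with a coefficient of 3.16 mM⁻¹ cm⁻¹.
8. Average replicate wells within each batch, then report the mean and spread across the three batches. Show activity and content separately. A rate near half of wild type should be comfortably above background, so you can also give their ratio.

If the decrease holds, you can report that the substitution impairs quinone reduction. Assigning the residue a catalytic role would require spectroscopy or a structure, since damage to the nearby N2 cluster could also lower activity.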